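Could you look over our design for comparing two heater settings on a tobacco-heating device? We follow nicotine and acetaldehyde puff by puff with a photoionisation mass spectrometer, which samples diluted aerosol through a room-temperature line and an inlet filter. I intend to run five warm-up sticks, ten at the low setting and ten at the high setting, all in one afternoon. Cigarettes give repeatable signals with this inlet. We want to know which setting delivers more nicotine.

Give each setting several short runs, each beginning with a clean line and fresh filter, and count the sticks you meant as warm-ups. Deposits ahead of any online detector can take up more and more nicotine and let it out slowly. Your sequence could understate both yields and penalise the high setting just for coming last. Repeatable cigarettes cannot exclude this.

The onset isn't established for your inlet, so first follow at least ten sticks per setting, diluted enough to maintain flow without losing the nicotine tail. Note where nicotine starts to shrink or fall behind acetaldehyde, and end your real runs before that, perhaps after three or four sticks. Longer runs are fine if timing and recovery stay stable.

For each stick, integrate the calibrated, background-corrected mass concentration through the tail and multiply by total diluted flow at matching temperature and pressure. Compare settings using the run means and their spread. Finally, check that cleaning restores the response, look for carryover with air puffs, and verify yields by pad collection and chromatography.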